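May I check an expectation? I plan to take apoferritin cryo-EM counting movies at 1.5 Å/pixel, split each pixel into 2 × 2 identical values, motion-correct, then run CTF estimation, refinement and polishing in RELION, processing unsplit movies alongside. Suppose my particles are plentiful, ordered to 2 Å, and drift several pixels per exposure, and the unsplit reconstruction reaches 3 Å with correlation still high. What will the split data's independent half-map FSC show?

Your unsplit map has hit its Nyquist limit of 3 Å with signal to spare, so what matters is whether the movies hold anything finer. They should. A counting detector still responds beyond physical Nyquist, and that signal is recorded aliased to lower frequencies. Drift, together with the varied positions and orientations of the particles, samples the structure at many sub-pixel offsets. Aligned on a finer grid, the true high frequencies add coherently while the misplaced aliases largely average away.

One could worry that, because duplication adds nothing to a single frame, any gain must be overfitting. However, the information comes from combining differently shifted observations, and the 0.75 Å grid simply lets you keep it. To fake an extended FSC, noise would have to correlate between independently refined halves, which duplication alone won't cause. Tight masking or fixed detector patterns could contribute, but should be minor with a soft mask and good gain correction. The more real limitation is falling detector efficiency and aliased noise beyond Nyquist, which plentiful apoferritin particles can partly overcome.

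I would expect the split data's FSC to track the unsplit curve at lower frequencies, continue through 3 Å, and cross 0.143 at a genuinely better resolution. Roughly 2.3–2.7 Å is plausible, probably short of the particles' 2 Å order and well short of the new 1.5 Å Nyquist limit. Set the pixel size to 0.75 Å, avoid binning back during motion correction or polishing, and confirm the gain with the phase-randomisation-corrected FSC and sharper side-chain density.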